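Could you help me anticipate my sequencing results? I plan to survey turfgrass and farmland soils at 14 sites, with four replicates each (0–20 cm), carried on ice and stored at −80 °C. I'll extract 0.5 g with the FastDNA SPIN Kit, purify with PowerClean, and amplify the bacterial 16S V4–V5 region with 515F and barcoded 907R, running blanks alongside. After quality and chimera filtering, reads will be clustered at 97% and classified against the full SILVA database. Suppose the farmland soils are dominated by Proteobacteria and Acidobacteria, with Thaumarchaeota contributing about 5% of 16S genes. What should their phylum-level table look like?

Expect Proteobacteria and Acidobacteria at the top, followed by the usual soil groups, such as Actinobacteria, Chloroflexi, Bacteroidetes and Planctomycetes. Thaumarchaeota should also appear, at a rough estimate from under 1% to a few percent of reads, unless your pipeline removes Archaea. Depending on the SILVA release, they may be listed under Crenarchaeota or another revised name.

Although 515F and 907R are often called bacterial primers, they bind sites that are well conserved in archaea too. The typical mismatches with soil Thaumarchaeota lie toward the primers' 5′ ends, where they reduce efficiency without preventing extension. The full SILVA database will then recognize those sequences. The exact share depends on your primer variants and annealing temperature, so it may well fall below the true 5%.

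Could archaeal reads in these libraries come from handling contamination instead? Half a gram of farmland soil holds roughly 10⁸–10⁹ 16S copies, so Thaumarchaeota supply millions to tens of millions of templates. Reagents and handling typically add many orders of magnitude fewer, mostly from skin and water bacteria. To contribute even 1% of reads, contamination would have to be heavy enough to stand out in your blanks, so you can treat these archaea as soil residents.

Keep their row if you report a prokaryotic profile. For a strictly bacterial table, remove them and renormalize, which will barely move the other percentages and leave their ranking unchanged.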